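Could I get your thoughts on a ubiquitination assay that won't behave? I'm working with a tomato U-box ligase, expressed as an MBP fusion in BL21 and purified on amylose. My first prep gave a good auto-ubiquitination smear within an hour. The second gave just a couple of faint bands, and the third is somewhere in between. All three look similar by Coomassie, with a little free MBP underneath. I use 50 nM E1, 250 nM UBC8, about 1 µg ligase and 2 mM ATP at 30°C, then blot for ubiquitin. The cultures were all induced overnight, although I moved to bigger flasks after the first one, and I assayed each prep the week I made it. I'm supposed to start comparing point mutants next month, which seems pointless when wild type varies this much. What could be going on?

My best bet is that the bigger cultures gave you less correctly folded ligase. Changing flasks alters aeration and cooling, and MBP can keep misfolded protein soluble, so Coomassie won't show the difference. In order, I'd consider these causes:

- The later preps contain soluble aggregates. Return to the original flasks, fill to a fifth of their volume, and cool to 16 to 18°C before inducing at OD600 0.6 with 0.1 to 0.3 mM IPTG.
- The E1, E2 or ATP varies with handling. E1 particularly dislikes refreezing, so use single-use aliquots and fresh Mg-ATP.
- The ligase fades within days at 4°C. Snap-freeze it on purification day with 10% glycerol and 1 mM DTT.

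First, assay all three preps together with fresh reagents, including a no-E2 control and ideally a known active E3. If the ranking holds, the preps differ. If all work, it was the reagents. If all are weak, check UBC8 charging on a nonreducing gel, where good charging points to ligase decay.

Should the original growth conditions not restore activity, use gel filtration and discard the void peak. If unaggregated preps still differ, a long shot is uneven phosphorylation by E. coli kinases, which can affect a ligase's activity. Compare phospho-Ser/Thr signal and activity across preps after lambda phosphatase or mock treatment.

For the mutants, grow and purify wild type alongside every batch, and compare 0, 15, 30 and 60 minute points from independent preps, since an endpoint smear can hide partial defects.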